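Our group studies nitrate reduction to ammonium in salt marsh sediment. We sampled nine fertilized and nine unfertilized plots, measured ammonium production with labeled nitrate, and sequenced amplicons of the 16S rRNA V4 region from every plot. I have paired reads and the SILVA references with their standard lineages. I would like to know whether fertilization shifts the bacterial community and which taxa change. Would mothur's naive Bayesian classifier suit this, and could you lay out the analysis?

Yes, the standard classifier and lineages suit these data.

Ordinary lineages become a problem when the amplified gene has a history at odds with taxonomy. This happens with nrfA, the usual marker for the process you study. Its clades span phyla, so votes for similar references scatter and many OTUs are left as Bacteria. In that case you would prefix each rank with the gene clade. You sequenced 16S rRNA, however, and SILVA's taxonomy is largely built on that gene's tree. Its labels already follow sequence relationships, so you can use them unchanged.

1. Merge the read pairs, discard poor or wrongly sized sequences, align the rest to SILVA, and remove chimeras, which would otherwise create false OTUs.
2. Trim the references to the V4 region, so that the classifier trains on the stretch you sequenced.
3. Run classify.seqs with the customary cutoff of 80. This number is bootstrap support, not percent identity.
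4. Remove chloroplast, mitochondrial and other off-target sequences, since marsh sediment contains plant and algal DNA.
5. Cluster at 97% with OptiClust, mothur's default, and obtain consensus names with classify.otu. Report each OTU at its deepest supported rank.
6. Rarefy to a common depth, calculate Bray-Curtis dissimilarities from the full table, and test fertilization by PERMANOVA with plots as replicates. Repeat the rarefaction about ten times to see whether the conclusion holds, and check whether the groups differ in dispersion.
7. Test individual taxa with a method designed for compositional counts, correcting for multiple comparisons.

Expect some OTUs to stop at family or order, because V4 is short and many sediment lineages are poorly described. You can relate the changing taxa to your ammonium production rates, but a 16S name alone does not show that an organism carries nrfA or performs the reaction.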